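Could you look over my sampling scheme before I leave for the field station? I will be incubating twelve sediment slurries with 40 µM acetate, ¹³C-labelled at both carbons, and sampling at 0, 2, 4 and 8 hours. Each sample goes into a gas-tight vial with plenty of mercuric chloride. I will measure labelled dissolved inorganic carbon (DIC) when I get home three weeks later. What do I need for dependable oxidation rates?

Freeze an unpoisoned aliquot immediately at every sampling, zero included, and measure its labelled acetate back home. Even plenty of mercury may leave cells making ¹³CO₂ during those three weeks, and DIC alone cannot tell you when it formed.

For each vial, multiply DIC by its ¹³C atom fraction above natural abundance. With two labelled carbons, this cannot legitimately exceed twice the drop in labelled acetate. Discard and report vials that overshoot beyond your combined measurement error, then fit the rest. Expect shortfalls from assimilation, which can also conceal slight failures.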